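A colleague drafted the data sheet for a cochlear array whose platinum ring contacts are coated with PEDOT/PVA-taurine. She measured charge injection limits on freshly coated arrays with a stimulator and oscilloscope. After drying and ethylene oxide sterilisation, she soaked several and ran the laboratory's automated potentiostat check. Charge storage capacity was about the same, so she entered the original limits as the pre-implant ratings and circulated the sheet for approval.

The ratings need another measurement before approval. They describe fresh coating, whereas the surgeon receives coating that has been dried and sterilised, which is likely to inject less charge. The potentiostat check offers little reassurance because slow charge storage can initially hold up despite poorer performance during brief pulses.

She should return the aerated, fully rehydrated arrays to the oscilloscope rig, keeping the saline and phase width as before. For each ring, she should step up charge-balanced biphasic current until the voltage at the close of the cathodic phase, corrected for the immediate access voltage, reaches −0.6 V against Ag/AgCl. Dividing the charge in that phase by the ring's geometric area gives the limit. The ratings and tolerances should come from the resulting array means.

A blanket discount would be unjustified, since support for the decline is limited and no general factor is known. Her paired readings will show its size, and arrays that undergo only drying and rehydration would help locate the cause. The sheet should also require a polarisation check in the cochlea at the intended pulse width.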